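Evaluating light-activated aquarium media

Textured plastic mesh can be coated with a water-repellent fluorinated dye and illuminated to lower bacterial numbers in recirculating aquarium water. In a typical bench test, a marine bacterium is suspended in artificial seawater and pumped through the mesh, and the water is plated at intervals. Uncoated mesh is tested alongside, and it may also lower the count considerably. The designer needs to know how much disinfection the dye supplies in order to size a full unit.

The background must be measured on the surface that will be used. Hydrophobicity does not guarantee greater capture, and a fluorinated coating may nearly eliminate the loss seen on textured plastic. Subtracting the uncoated result then underrates the dye.

Test coated and bare mesh in both light and darkness, with at least three replicates. Keep texture, packing, aeration, temperature and sampling times alike. With L = log10(initial count / final count), and assuming independent losses,

Photosensitized reduction = [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)].

The second bracket corrects for light or heat damage. When it and the coated dark loss are both negligible, assign essentially the entire reduction to the dye, however much the bare mesh removes. Record the bare loss separately.

Reduced adhesion is supported only by liquid counts for one strain and one coating in buffer. Seawater, other species and fouling may change it, so measure the coated dark loss each time. If it is substantial, or light-induced attachment must be excluded, plate the cells recovered from the mesh and compare total survivors.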